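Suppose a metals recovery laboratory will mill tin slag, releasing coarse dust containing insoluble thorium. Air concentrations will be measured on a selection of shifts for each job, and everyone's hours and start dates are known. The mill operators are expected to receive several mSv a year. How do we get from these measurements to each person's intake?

Intake sums concentration × breathing rate × time across shifts, so it requires the arithmetic mean. Group means misrepresent unusual individuals, so sample heavily exposed operators repeatedly.

Excretion scales with intake. Hence intake in Bq/day equals background-corrected 24-hour urinary thorium divided by the ICRP prediction for 1 Bq/day over the exposure period.

In mineral sands workers, this estimate can be severalfold higher, depending on assumed particle size and breathing mode, and which is right remains unsettled. Slag may share that risk. If urinary thorium should be detectable, calculate both, and tighten dust controls if urine consistently gives more.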